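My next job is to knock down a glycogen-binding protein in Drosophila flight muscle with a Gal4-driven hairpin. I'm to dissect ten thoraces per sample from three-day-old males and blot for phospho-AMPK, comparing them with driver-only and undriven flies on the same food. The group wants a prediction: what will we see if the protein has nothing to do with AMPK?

I nearly wrote "no change", but my baselines are missing the whole tool, and not just its aim. Material introduced for one purpose can register for reasons unrelated to that purpose. I remember that delivery particles without any detection tag can still light up a luciferase assay, possibly by weakly activating the enzyme. Particle-free blanks make that light look like tagged cargo.

My hairpin would be the particle, and its sequence the tag. An irrelevant protein might thus appear to hold AMPK down.

The upward direction comes from neurons, where driving a hairpin with no fly target can raise head phospho-AMPK some two- to threefold, probably by stirring up the RNAi machinery. Muscle is untested, so I'll predict only a possible rise.

Neither planned control would settle it, nor would a second targeting hairpin. I'll drive a matched luciferase hairpin and two unrelated ones, reared and blotted with the rest. Luciferase versus driver-only should show whether muscle shares the problem. Knockdown versus luciferase will be my estimate for the protein.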